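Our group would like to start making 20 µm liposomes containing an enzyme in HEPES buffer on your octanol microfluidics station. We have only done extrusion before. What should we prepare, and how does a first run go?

Plan a first session with dye in place of enzyme, and allow half a day. Unlike extrusion, this method makes vesicles one at a time: an inner solution is wrapped in lipid-containing octanol and pinched off by an outer stream. The octanol then gathers into a pocket and buds away, leaving a liposome.

Prepare three solutions. A good starting inner solution is your HEPES buffer with 15% glycerol by volume and 100 to 200 mM sucrose. For the outer, use the same buffer and glycerol, glucose instead of sucrose, and 50 mg/mL poloxamer 188 as a stabiliser. Bring about 1 mL of inner and 10 mL of outer, filtered at 0.2 µm and osmotically matched. For the lipid phase, make about 200 µL of DOPC at 2 to 5 mg/mL in 1-octanol, with 0.1 mol% fluorescent lipid. Check beforehand that your enzyme stays active with these additives and in octanol-saturated buffer.

If you have to omit glycerol, this much poloxamer can rupture vesicles as the octanol separates. That varies between labs, so check a small batch for dye retention. If they burst, try 1 mg/mL poloxamer, though the oil may then detach less readily, especially in salty buffer.

When booking, confirm that the chips suit 20 µm vesicles and whether they come coated. The outer and downstream channels need a hydrophilic PVA coating, which adds an hour or two. Have two spare chips ready, since poor coating and dust cause most early failures.

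On the day, start the outer stream first, then bring in the lipid and inner streams. Clear any bubbles and adjust pressures a few millibars at a time until thin-shelled droplets form steadily. More outer flow makes them smaller, and less lipid flow thins the shell. If octanol sticks to the downstream walls, change chips. Collect for 15 to 30 minutes, transfer with a cut tip into a BSA-blocked well of outer solution, and allow half an hour for liposomes to sink and oil to rise.

Once that works, add enzyme at the concentration you want inside, allowing 100 to 200 µL. Burst vesicles release enzyme, so wash gently and assay the surrounding solution as a control. Your substrate will also need to cross the membrane or enter through a pore such as alpha-hemolysin.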